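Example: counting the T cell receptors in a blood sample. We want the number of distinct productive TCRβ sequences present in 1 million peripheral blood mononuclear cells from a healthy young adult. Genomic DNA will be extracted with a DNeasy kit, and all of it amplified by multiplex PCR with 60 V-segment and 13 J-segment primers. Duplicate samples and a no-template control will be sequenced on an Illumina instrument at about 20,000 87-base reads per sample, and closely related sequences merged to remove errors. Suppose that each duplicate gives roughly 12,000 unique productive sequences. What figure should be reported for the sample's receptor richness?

Report only that at least about 12,000 productive sequences were detected per sample at 20,000 reads. The true richness has not been measured and is probably ten or more times higher.

A million mononuclear cells contain roughly 500,000 T cells. In a young adult, about half are naive, and nearly every naive cell in a sample this size carries a different TCRβ. We should therefore expect, roughly, a few hundred thousand distinct sequences.

Could the read depth be setting the count? It must be, because 20,000 reads can reveal at most 20,000 sequences. Finding 12,000 means fewer than two reads per sequence on average, with many seen only once, so discovery is far from levelling off. The duplicates agree because they share the same depth, and their sequence lists should overlap little outside expanded clones.

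To measure richness, resequence the libraries at several million reads each, check that the rarefaction curve approaches a plateau after error correction, and use a replicate-based estimator for the sequences still unseen.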